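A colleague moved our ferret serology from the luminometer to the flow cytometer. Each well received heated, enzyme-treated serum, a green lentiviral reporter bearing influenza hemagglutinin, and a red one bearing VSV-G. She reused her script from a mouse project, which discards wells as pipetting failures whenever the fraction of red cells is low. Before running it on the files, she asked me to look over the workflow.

Suspend that filter. Ferret sera can block VSV-G entry nonspecifically, even after heating and receptor-destroying enzyme, so correctly pipetted wells could be discarded. Mouse experience does not transfer, since mouse sera appear to spare both VSV-G and the RD114-derived envelope RdPro.

Try RdPro on the red reporter. Reports are limited, so check it across all dilutions of several pre-immune and immune sera. Divide background-corrected red fractions by their no-serum counterparts, and restore the filter only if these ratios stay near one, within replicate scatter, without tracking serum concentration.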